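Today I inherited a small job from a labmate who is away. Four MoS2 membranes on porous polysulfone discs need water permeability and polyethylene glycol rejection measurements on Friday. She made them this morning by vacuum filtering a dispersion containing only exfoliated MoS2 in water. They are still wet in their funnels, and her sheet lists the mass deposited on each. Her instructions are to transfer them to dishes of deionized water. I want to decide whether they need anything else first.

I know that some MoS2 coatings benefit from a few minutes of warm drying before they are immersed. Those are films grown by alternate dipping with a polycation, where electrostatic attraction may be too weak to keep the fresh layers on the support. They tolerate the treatment because the polycation sits between the flakes as a spacer.

These discs were vacuum filtered from MoS2 alone. They have no dipped polycation layers, and nothing would hold the flakes apart once the water left. Drying would restack them irreversibly and change the very channels I am supposed to measure. Her instructions are right as written.

I will move each disc gently into deionized water now and keep it covered until Friday. I will mount it wet, run water at constant pressure until the flow settles, and divide the collected volume by area, time and pressure. Then I will switch to the polyethylene glycol feed, wait for steady state, and calculate rejection as one minus the ratio of permeate concentration to feed concentration.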